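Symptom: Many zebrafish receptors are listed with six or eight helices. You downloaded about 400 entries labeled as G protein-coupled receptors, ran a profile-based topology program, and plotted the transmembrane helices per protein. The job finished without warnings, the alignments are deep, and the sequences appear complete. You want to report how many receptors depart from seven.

Cause: Each count comes from labeling residues as inside, membrane or outside. A missed helix gives six, and a signal peptide read as a helix gives eight. Relatives share the features that provoke these mistakes, so one weakness can affect hundreds of entries. General benchmarks exclude such repetition, and neither deep alignments nor a familiar fold prevents it.

Check: Use curated annotations to identify nonmembers and estimate how many entries should have seven. Remove signal peptides and constrain the new N-termini to be non-cytosolic. Most importantly, score several different algorithms on well-characterized members of each large subfamily. Experience varies between labs, and rankings can reverse between receptor sets for unknown reasons, so test your installed versions before blaming or replacing one.

Remedy: For a descriptive plot, use curated counts, noting that many are predicted. Otherwise, constrain a topology hidden Markov model with a per-residue consensus, weighting predictors by per-protein accuracy (0 to 1) and experimental evidence by about 20. Inspect the remaining sixes and eights individually.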